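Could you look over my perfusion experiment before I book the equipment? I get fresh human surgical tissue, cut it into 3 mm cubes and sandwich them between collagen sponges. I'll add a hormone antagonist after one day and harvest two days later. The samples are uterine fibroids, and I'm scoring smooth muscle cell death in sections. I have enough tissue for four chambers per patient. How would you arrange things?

Keep your sponge sandwich. The thing I check with any such mount is whether the cells of interest will stay put under flow. In lymph node or tonsil they tend to leave, probably because lymphocytes are weakly attached, and viability suffers. Those tissues belong in 0.5% agarose. Your fibroid muscle cells are anchored in abundant matrix, so that reason for changing mounts does not apply.

Fix a few cubes on arrival as each patient's baseline. Avoid visibly degenerated areas, and distribute the remaining cubes randomly among two treatment and two vehicle chambers. Use your normal pump settings and the same medium volume throughout. Dose at 24 hours, matching the solvent concentration, and fix everything at 72 hours.

Have someone unaware of the treatment score the fraction of smooth muscle cells that are dying, sampling both edges and centers. Compare vehicle with baseline to see what culture alone does. Then average the duplicate chambers and compare antagonist with vehicle within each patient, treating patients as your independent replicates.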